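One stray blob for every ten viable pollen grains would turn 70% viability into 77%. I have been reading how counting software mistakes these blobs, probably extruded cytoplasm, for grains. Because certain cultivars have more of them, the error can look like a reproducible genetic difference.

What I take from this is that repetition cannot expose a wrongly identified object, and that groups may differ merely in how many such objects they carry.

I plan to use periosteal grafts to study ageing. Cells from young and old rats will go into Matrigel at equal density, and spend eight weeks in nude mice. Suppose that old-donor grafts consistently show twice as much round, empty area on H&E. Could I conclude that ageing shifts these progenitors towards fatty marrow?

My empty circles are no better identified than those stained spots. Adipocytes correspond to the real grains, donor age to cultivar, and fat-free vacuoles, probably remnants of Matrigel, to the blobs. If old cells happened to clear less gel, I could get this result with no fat at all. Pollen workers can filter by size, but I have no validated boundary to use.

I could claim only more vacuolar space of undetermined identity. To go further, I need perilipin staining and Oil Red O on tissue frozen at harvest, each checked against real fat. I will compare only the rimmed vacuoles supported by lipid staining, and confirm donor origin before crediting the rat cells. I will also look for megakaryocytes, sinusoids and blood precursors, so that I don't label an infiltrate as marrow.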